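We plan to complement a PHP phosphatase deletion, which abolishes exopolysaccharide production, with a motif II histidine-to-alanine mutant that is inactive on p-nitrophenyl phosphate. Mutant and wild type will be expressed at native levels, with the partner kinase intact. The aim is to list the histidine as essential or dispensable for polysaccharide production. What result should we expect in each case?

A point mutant described as inactive invites caution, since a damaged enzyme may retain enough activity to do its job. Indeed, a PHP histidine mutant can fail on artificial substrates, including phosphopeptides, while dephosphorylating its kinase about as well as wild type in an endpoint assay. To infer a noncatalytic role from rescue, one needs a mutant, preferably at the catalytic arginine, that is inactive on the kinase itself.

Hidden activity misleads, however, only when the conclusion assumes its absence. This question concerns the residue. The mutant may well act on the kinase, but if cells make polysaccharide without the histidine, it is dispensable however they manage it.

Run the ordinary complementation beside wild type and empty vector. Expect restored production if the histidine is dispensable, and empty-vector levels if it is essential, and record the residue accordingly.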